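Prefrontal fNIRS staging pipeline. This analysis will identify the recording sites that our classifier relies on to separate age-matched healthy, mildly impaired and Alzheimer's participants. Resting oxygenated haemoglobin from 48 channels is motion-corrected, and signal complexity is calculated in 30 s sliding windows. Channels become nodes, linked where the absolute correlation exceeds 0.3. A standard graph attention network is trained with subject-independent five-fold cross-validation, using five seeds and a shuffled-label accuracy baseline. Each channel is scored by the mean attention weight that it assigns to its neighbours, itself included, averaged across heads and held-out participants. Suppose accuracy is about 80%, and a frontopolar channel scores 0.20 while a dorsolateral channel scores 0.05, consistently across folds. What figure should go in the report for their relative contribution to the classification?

The score has to be interpreted from how the weights are made. A standard graph attention layer applies a softmax over each node's neighbourhood, so the weights that a channel assigns to its neighbours and itself always sum to one. Their mean is therefore one divided by the number of nodes in that neighbourhood, whatever the network has learned. Averaging across heads changes nothing, and averaging across participants gives the mean of those reciprocals.

A score of 0.20 thus corresponds to a neighbourhood of roughly five nodes, or four other channels, and 0.05 to roughly twenty nodes, or nineteen other channels. These counts are approximate because graphs vary between participants. The frontopolar channel scores higher because fewer channels correlate with it above the 0.3 threshold. That could reflect physiology, but a noisy channel with poor scalp contact would also score highly.

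Consistency across folds and seeds is expected, because the scores are fixed by the graphs before training begins. An untrained network, or one trained on shuffled labels, would return identical values. Accuracy of about 80%, if well above the shuffled baseline, shows that the classifier uses real information, but does not locate it.

To measure reliance, permute each channel's features among held-out participants, or mask the node and its edges, and record the fall in balanced accuracy with confidence intervals across participants. Because neighbouring channels are correlated and can substitute for one another, repeat this for whole frontopolar and dorsolateral regions, and confirm by retraining without each region.

No figure for relative contribution can be taken from these scores, and the 4:1 ratio should not be reported as one. The report can say only that the frontopolar channel is more sparsely connected, and that the contribution of each site awaits the ablation analysis.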